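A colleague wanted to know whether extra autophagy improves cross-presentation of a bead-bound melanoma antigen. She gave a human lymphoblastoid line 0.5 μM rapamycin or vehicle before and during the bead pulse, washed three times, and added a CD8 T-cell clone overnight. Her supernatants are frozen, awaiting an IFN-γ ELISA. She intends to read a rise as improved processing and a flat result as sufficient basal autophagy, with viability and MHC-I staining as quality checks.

Her plan omits the outcome she should prepare for, which is a fall. Although rapamycin induces autophagy, treated and washed B-cell lines can elicit less IFN-γ even with minimal peptide, which needs no processing. Viability, uptake and surface MHC-I may all look normal, so her checks would miss this suppression.

She should repeat the experiment with a peptide arm beside the beads, under both drug and vehicle. The two antigens need titrating to similar responses below the plateau, since excess peptide can conceal a loss.

Within each experiment, she should divide drug IFN-γ by vehicle IFN-γ to obtain R for each antigen, then calculate D = ln(R for beads) − ln(R for peptide). Across experiments, she should test D against zero. Two reduced ratios with D near zero suggest general suppression. Assuming suppression scales both arms equally, a nonzero D points to processing only if labelled-bead uptake cannot explain it.

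Evidence for this suppression is narrow and its cause is unknown, so a pilot should establish its size with her clone.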